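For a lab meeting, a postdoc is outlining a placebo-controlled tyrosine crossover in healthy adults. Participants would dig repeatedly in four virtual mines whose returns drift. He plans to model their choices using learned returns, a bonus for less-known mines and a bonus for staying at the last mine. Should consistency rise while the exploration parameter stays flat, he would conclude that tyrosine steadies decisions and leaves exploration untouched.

The reviewer would accept only half of that conclusion. In healthy adults on this kind of task, consistency rises similarly whether repetition covers one choice or a decaying history. The exploration effect, however, moves from near zero to a borderline decrease with the history model, which fits clearly better. She recommends these steps.

1. Learn each mine's expected return μ with a Kalman filter, a running estimate that tracks its own uncertainty.
2. Define U as the number of distinct other mines visited since this one was last chosen, from 0 to 3.
3. Start a trace H at zero each session. After every choice, update all mines by H ← H + α(chosen − H), where chosen is 1 for the selected mine and 0 otherwise.
4. Make choice probability proportional to exp[β(μ + φU + ρH)]. Here β is consistency, φ is directed exploration and ρ is repetition strength.
5. Fit hierarchically with treatment shifts on β, φ and ρ. Do this once with α = 1, his original model, and once with α estimated between 0 and 1 and allowed its own shift.
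6. Compare leave-one-out prediction, α and the φ shift. Keep the simpler model if fit ties and α is near 1 in both conditions. If the trace wins and the shift holds, use it and report the agreement.
7. If the shift moves, fit both models to simulations with known shifts in φ, ρ and α, singly and combined. Recovering parameters within one condition does not establish recovery of shifts.

"What makes the estimate move?" the postdoc asks. "Would the answer change your advice?"

"That is unsettled," she says. "Unmodelled repetition could be masking a real decrease, or the two shifts could be trading off because both terms follow recent choices. You take the same steps either way. Use the trace estimate if it separates the simulated shifts and fits your real data better. Otherwise, give both and call the effect model-dependent."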